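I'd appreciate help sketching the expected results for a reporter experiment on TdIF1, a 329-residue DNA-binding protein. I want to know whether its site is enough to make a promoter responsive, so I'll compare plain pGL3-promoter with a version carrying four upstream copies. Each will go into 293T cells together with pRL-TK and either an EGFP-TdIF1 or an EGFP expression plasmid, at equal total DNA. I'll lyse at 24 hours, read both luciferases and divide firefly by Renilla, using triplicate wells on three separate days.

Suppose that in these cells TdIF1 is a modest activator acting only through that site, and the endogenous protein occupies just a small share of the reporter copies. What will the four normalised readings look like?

Start with the balance between sites and protein. A transfected nucleus might hold roughly hundreds to thousands of reporters, each with four sites. Large T antigen in 293T cells can amplify plasmids carrying the SV40 origin, but both reporters share it. Even tens of thousands of sites should be outnumbered by roughly a million overexpressed TdIF1 molecules. Endogenous occupancy is low, leaving room for a response, and 24 hours allows both TdIF1 and luciferase to accumulate.

The tag deserves a thought, since EGFP is about 27 kDa against roughly 37 kDa for TdIF1. However, it folds as a separate domain and would have to abolish most binding or activation to erase the response. Nothing here suggests that, and any tag effect on both reporters would show up in your plain-vector comparison.

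Setting plain reporter plus EGFP to 1, expect plain reporter plus EGFP-TdIF1 also to read about 1. The four-site reporter plus EGFP should be about 1 or slightly higher, perhaps 1.1 to 1.2, and the four-site reporter plus EGFP-TdIF1 should be clearly highest, at roughly 2 to 3. Those sizes are illustrative, but that selective rise would show that the four copies confer responsiveness on this promoter.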